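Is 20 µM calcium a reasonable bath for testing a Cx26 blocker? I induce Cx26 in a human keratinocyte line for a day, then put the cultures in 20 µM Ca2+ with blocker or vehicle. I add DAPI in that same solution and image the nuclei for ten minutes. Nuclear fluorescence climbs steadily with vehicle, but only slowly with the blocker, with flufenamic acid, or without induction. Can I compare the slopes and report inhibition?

Best answer: Yes, keep your bath and compare the slopes.

That concentration would deserve a second look if you were restoring Ca2+ and integrating a calcium indicator's signal. In keratinocytes, most of that integral comes from a slow wave that follows the initial spike, possibly through release from internal stores. Preincubation at 20 µM rather than 60 µM can eliminate the wave and leave little signal to inhibit.

Your signal, however, is DAPI entering cells and binding DNA while external Ca2+ stays constant. It needs no calcium wave, so low Ca2+ simply does its usual job of opening hemichannels.

Subtract background, fit a line to the early, linear part of each nuclear trace, and average the slopes within each culture. Then calculate fractional inhibition as 1 − (blocker slope − uninduced slope)/(vehicle slope − uninduced slope), using independent cultures as replicates. Exclude damaged cells by the same rule in every group. The slow uptake in your uninduced and flufenamic acid controls supports attributing the extra uptake to Cx26.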